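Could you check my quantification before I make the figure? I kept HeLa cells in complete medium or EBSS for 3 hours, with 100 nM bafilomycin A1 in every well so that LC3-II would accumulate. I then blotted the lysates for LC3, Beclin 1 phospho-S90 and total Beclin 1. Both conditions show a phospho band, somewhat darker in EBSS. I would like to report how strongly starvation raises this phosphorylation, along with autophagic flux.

You need wells without bafilomycin before you can report either number. At your dose and time, the drug itself induces S90 phosphorylation in fed cells, apparently through reactive oxygen species. Your reference is probably elevated, which can make the starvation response look too small.

1. Repeat with complete medium and EBSS, each with vehicle or bafilomycin.
2. Calculate P = phospho-S90/total Beclin 1 for every lane. Report P(EBSS, vehicle)/P(fed, vehicle) as the starvation response. This is the change that matters most.
3. Report P(fed, drug)/P(fed, vehicle) separately, since the size of the drug effect is not well established. If it approaches the starvation response, find a shorter exposure that still accumulates LC3-II.
4. Pretreat extra fed wells with 5 mM N-acetylcysteine for 1 hour, then add drug or vehicle. Disappearance of the induced band supports an oxidative cause. Keep these wells out of the main comparison, because antioxidants may alter autophagy.
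5. For flux in each medium, subtract loading-normalized LC3-II with vehicle from that with drug. Check it against p62 loss in the vehicle lanes.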